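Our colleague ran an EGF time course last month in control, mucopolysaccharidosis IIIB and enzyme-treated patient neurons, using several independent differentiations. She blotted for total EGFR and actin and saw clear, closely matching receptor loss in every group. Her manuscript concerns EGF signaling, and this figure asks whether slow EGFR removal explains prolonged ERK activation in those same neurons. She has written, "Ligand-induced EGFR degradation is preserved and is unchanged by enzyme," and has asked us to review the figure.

A hasty verdict would call this figure incomplete for using one receptor, and would cost her weeks of unnecessary culture work.

That objection applies when EGFR stands in for surface receptors generally. Storage disease neurons can clear EGFR while retaining the lipid-raft receptor CAR, a defect that enzyme can correct and progenitors may lack. The evidence is narrow, but it justifies testing different entry routes in differentiated cells before declaring degradation intact or treatment useless.

Her question, however, is whether EGFR itself lingers. She measured that receptor in the very neurons whose signaling she wants to explain. No result for CAR could alter the answer, so the standard assay is appropriate and the review can follow the usual steps.

1. Confirm that uptake began together in all groups. A suitable procedure is to bind EGF at 200 ng/mL for 15 minutes at 4°C, then change to ligand-free medium at 37°C. Stimulation should match her signaling experiment.
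2. Check that the harvests capture the decline. Samples at 0, 0.5, 4 and 24 hours are a reasonable start, provided they cover the period when ERK activity differs.
3. Verify that the bands are unsaturated and that actin is stable across groups.
4. Recalculate percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline), using each group's own baseline.
5. Compare patient with control and treated with untreated, taking differentiations as the replicates. Show confidence intervals so that readers can see how large a delay the data exclude.
6. Read the legend and discussion to confirm that the claim stays with EGFR throughout.

If those routine checks hold, approve the sentence as written. Slow EGFR degradation is an unlikely explanation for the prolonged ERK activity, and she can move on to other causes without adding a second receptor.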